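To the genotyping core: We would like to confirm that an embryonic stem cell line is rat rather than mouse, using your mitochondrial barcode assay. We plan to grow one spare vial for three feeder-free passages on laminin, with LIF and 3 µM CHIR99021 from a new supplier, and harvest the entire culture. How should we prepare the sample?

Thanks for the details. A reagent from an unfamiliar source can bring effects that its label doesn't predict, because specifications leave some contents uncontrolled. With CHIR99021, that can mean twice as much aneuploidy or more in rat embryonic stem cells within three passages, despite normal-looking growth. This is why people karyotype split cultures before moving a working stock over.

For that to mislead you, however, the answer would have to depend on chromosome number. Ours comes from mitochondrial DNA, which remains rat or mouse whichever nuclear chromosomes are gained or lost, and none of your exposed cells will return to stock.

Go ahead with the new inhibitor, without a comparison. Collect about a million cells, wash them in PBS, and send us the frozen pellet labelled with the line's name.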